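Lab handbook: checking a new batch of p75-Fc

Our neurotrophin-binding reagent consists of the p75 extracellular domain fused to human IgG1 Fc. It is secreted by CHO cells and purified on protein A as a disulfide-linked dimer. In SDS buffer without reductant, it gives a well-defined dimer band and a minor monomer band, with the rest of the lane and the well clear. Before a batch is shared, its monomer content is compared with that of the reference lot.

Use ordinary nonreducing SDS-PAGE. Adding 1% β-mercaptoethanol is useful for the membrane-bound p75 C-terminal fragment, which can smear and lose monomer signal without reductant, and whose transmembrane disulfide tolerates that dose. This soluble fusion already runs cleanly, so there is no smear to correct.

1. Treat equal amounts of the new and reference lots with 10 mM iodoacetamide. Blocking free thiols limits disulfide exchange during denaturation.
2. Add SDS sample buffer with no reductant. The Fc hinge disulfides are accessible, and even 1% β-mercaptoethanol could break them and make a good batch look defective.
3. Heat both lots at 70 °C for 10 minutes, so that differences between them do not come from handling.
4. Load a fully reduced aliquot several lanes away. It shows roughly where single chains run, and the gap keeps diffusing reductant from the test samples.
5. Stain with Coomassie and calculate monomer / (monomer + dimer) for each lot. Compare values within the same gel, because staining varies between runs, and record the buffer as containing 0% reductant.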